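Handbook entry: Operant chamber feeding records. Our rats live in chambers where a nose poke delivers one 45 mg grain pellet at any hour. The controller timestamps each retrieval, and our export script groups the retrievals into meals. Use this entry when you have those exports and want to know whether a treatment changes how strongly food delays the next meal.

These records come from rats refilling partly full guts, so the latest meal's pellet count reflects fullness poorly.

1. Convert pellets to grams, starting fullness at zero after a long pause.
2. Carry leftovers forward, because they also delay feeding: meal-end fullness = max(0, √(previous value) − k × preceding gap/2)² + grams.
3. Keep groups comparable with one k, chosen to predict held-out control intervals.
4. Fit `interval ~ fullness * treatment + (1 | rat)` within each lighting phase. This separates delay per gram from baseline waiting, which minutes per pellet confounds.
5. Check the line against a moving average, since the evidence mainly concerns one chow.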